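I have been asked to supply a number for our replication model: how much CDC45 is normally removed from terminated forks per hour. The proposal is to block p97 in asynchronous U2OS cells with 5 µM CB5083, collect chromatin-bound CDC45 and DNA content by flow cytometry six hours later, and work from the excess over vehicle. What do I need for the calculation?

Most people would check that the DNA histograms match, then divide the excess by six. But they will match even though this drug cuts synthesis and badly delays S phase, so that excess probably includes stalled forks.

I need to measure movement. I'll give 10 µM EdU for 30 minutes, wash, add drug or vehicle, and sample at zero, six and eight hours. Among undivided labeled cells, I'll compare gains in (mean DNA − G1 peak)/(G2 peak − G1 peak). The modelers will get the retention and the delay, and I won't convert this excess into an unloading rate.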